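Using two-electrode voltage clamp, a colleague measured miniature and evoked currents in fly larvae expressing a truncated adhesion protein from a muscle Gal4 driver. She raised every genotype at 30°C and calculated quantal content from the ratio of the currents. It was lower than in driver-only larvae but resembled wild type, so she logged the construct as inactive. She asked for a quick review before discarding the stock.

Keep the stock, and judge it against the driver-only larvae. At 30°C, a muscle driver can itself reduce quantal size by roughly a third and increase release by half. Losing that compensation makes quantal content look wild type, so demanding a difference from both controls rejects real effects.

Those approximate sizes rest on limited voltage recordings, so check the offset in your currents. Then repeat at 25°C with expression verified, because heat plus impaired receptors can also stop compensation. Until then, log the construct as a candidate for reduced release or lost compensation.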